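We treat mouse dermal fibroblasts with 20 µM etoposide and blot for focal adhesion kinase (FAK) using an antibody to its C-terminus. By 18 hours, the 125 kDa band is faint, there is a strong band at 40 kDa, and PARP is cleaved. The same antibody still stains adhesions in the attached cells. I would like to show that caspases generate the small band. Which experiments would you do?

First find out whether that band needs FAK at all. DNA damage can induce FAK-related non-kinase (FRNK) from an internal promoter while FAK is lost separately. FRNK matches FAK from methionine 693 onward, so neither size nor your antibody reliably distinguishes it from a fragment. Cleaved PARP only shows that caspases are active.

1. Map your epitope against both proteins, and keep your 18-hour time point.
2. Run the decisive test by treating cells that lack full-length FAK but retain the FRNK transcription unit. Check the allele, since an upstream exon disruption spares FRNK. A band appearing there cannot be cut from FAK. Postpone cleavage-site mutants, because endogenous FRNK would appear with any of them.
3. Add QVD-OPh, or use Bax/Bak double knockouts, and confirm that PARP stays intact. FRNK should persist.
4. Give actinomycin D at 0.2 µg/mL or cycloheximide at 5 µg/mL with the etoposide. Both suppress FRNK, but they can also alter apoptosis, so this is only supporting evidence.
5. Run RT-PCR for FRNK's unique noncoding first exon, a FAK-only region and a shared region. FRNK induction predicts a rise, no change and a rise, respectively. Shared primers alone cannot identify the transcript.
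6. Delete the FRNK-specific noncoding region. If the band is FRNK, it should vanish while FAK expression is preserved.

Investigate the fading parent separately with E64d and LAMP2 colocalization. Lysosomal degradation is plausible but unsettled, since E64d also inhibits calpains. Nrf2 appears to explain part of FRNK induction, which you can check by knockdown.

Your staining may conceal FRNK replacing FAK, so add a kinase-region or phosphotyrosine 397 antibody and mark adhesions with paxillin.

Many cell lines do not induce FRNK, and real caspase cleavage does occur. With blots alone, write "a 40 kDa C-terminal immunoreactive band, consistent with induced FRNK," and describe FAK loss and caspase activation as concurrent.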